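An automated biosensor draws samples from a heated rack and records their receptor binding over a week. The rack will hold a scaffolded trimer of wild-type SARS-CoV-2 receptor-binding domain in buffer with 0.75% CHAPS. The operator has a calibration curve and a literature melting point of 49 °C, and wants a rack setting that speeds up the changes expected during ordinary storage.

Each reading reflects damage accumulated by both folded and unfolded molecules. To represent ordinary storage, nearly all must be folded in the rack.

For two states, the unfolded fraction is f = K/(1 + K), where K is the unfolding equilibrium constant. Since K = 1 at the midpoint Tm, the van 't Hoff relation gives

f = 1/(1 + exp[(ΔH/R)(1/T − 1/Tm)]),

with temperatures in kelvin and R = 8.314 J/mol/K. For an illustrative ΔH of 300,000 J/mol, f is 50% at Tm, 13% five degrees below it and 2% ten degrees below. Hence the rack should sit 10–12 °C under Tm and beneath the onset of unfolding.

However, Tm depends on the solution. A detergent that preferentially binds unfolded protein increases K and lowers Tm. This trimer's 49 °C midpoint is detergent-free, and 0.75% CHAPS apparently brings it to roughly 37 °C. The setting therefore moves from 37 °C to about 25 °C.

The attribution remains tentative, and detergents can also raise Tm. Verify each protein and detergent pairing by melting it in the actual buffer, following tryptophan fluorescence alongside a detergent-free control.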